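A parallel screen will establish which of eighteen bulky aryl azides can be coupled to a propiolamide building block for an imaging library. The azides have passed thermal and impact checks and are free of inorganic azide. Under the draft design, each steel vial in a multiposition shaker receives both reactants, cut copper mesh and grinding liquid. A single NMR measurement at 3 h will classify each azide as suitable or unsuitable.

No azide will be rejected on that measurement, since stopping early and omitting a reductant can together make a useful substrate look unreactive. Even metallic copper can benefit from sodium ascorbate.

Each azide will therefore be milled with 1.0 equivalent of ascorbate beside an additive-free control. Separate vials will be stopped at 3, 6 and 8 h for NMR with an internal standard. Classification will use the best yield reached, with longer runs wherever it is still increasing. Because the benefit is established for very few substrates, we will replicate the paired vials.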